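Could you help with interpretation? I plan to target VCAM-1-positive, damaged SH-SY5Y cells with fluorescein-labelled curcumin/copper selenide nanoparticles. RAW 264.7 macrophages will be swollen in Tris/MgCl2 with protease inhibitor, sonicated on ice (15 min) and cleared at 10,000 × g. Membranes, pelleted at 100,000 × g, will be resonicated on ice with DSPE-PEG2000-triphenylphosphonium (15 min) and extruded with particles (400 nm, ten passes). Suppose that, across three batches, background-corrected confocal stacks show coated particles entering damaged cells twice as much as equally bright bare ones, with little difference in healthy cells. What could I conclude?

The first question is whether the targeting proteins survive preparation. Sonication and extrusion could damage integrin α4β1, the macrophage's partner for VCAM-1. However, integrins span the bilayer and generally stay with it as it fragments and reseals, while cooling and protease inhibitor limit degradation. A 400 nm pore is also far larger than the protein. Some loss or inversion is likely, but near-total inactivation would be needed to abolish binding, and partial loss would shrink the advantage of coating without creating a preference for damaged cells.

The coated particles also differ from bare ones in carrying PEG and cationic triphenylphosphonium, which could alter uptake without any receptor. A general charge effect should appear in healthy cells too, where little difference is seen. Likewise, generally greater endocytosis or leakiness in damaged cells should help both particle types and largely cancel in their ratio. What need not cancel is an interaction between the coat and another feature of injury, since damaged cells can display several adhesion molecules besides VCAM-1.

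Finally, equal starting brightness does not guarantee equal brightness inside cells, because fluorescein dims in acidic compartments. To explain the whole result, though, the coat would have to double the signal per particle in damaged cells while leaving it almost unchanged in healthy ones. That is possible, but less likely than a real difference in uptake.

The reasonable conclusion is that the complete coating gives roughly twofold greater uptake in damaged SH-SY5Y cells, with little benefit in healthy cells. This supports damage-selective targeting in culture and is consistent with α4β1 binding to VCAM-1. Naming VCAM-1 as the cause would require showing that a blocking antibody or knockdown removes the advantage, compared with an isotype or non-targeting control.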